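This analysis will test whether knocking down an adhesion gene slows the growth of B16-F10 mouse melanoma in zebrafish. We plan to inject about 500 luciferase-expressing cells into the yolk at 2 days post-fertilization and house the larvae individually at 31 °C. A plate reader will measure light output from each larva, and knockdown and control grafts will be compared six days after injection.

Sampling. We will read each larva daily from day 0 to day 6, calibrating light output to cell number. Under these conditions, B16 grafts expand for three days, drop abruptly by day 4 and keep declining. A final reading alone would therefore confuse slower growth with poorer survival.

Pilot. Because results vary between labs, we will first follow yolk and perivitelline grafts at 31 °C, checking luminescence against daily images of fluorescently labeled cells. If only perivitelline grafts grow, the study will move there.

Treatment. In yolk, each genotype will have a vehicle arm and an arm given dexamethasone at a dose the larvae tolerate. Dexamethasone prevents the drop. Immune suppression is the likely reason, but a direct effect on tumor survival remains possible.

Outcomes. We will not presume a peak. Curves without one will be summarized as final/initial. For curves that peak, we will report growth as peak/initial and persistence as final/peak. The knockdown's effect on growth will then be judged by peak/initial, comparing genotypes within each treatment.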